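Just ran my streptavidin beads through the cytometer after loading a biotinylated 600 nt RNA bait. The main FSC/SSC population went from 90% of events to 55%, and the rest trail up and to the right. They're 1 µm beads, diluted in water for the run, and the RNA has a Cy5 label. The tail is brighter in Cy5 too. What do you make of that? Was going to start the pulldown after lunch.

Those are most likely bead doublets and larger clumps, which carry more Cy5 per event. If the bait is internally biotinylated, one RNA can bridge several beads. With a single end biotin, suspect RNA pairing or poor resuspension. The water may also contribute, since RNA-loaded oligo(dT) beads can clump in it within minutes, though streptavidin beads may behave differently.

Before starting, dilute loaded and unloaded beads in pulldown buffer with 0.05% Tween 20, pipette thoroughly and rerun slowly. If singlets return to near 90%, go ahead in that buffer. A tail that shrinks with tenfold dilution suggests harmless coincident events.

If it persists only with bait, reload fresh beads by adding them gradually to excess RNA while mixing, then block with free biotin and wash. End-biotinylated bait is the lasting fix for bridging. Clumped beads will do for a pilot, but I'd reload for anything quantitative, as clumps wash poorly.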